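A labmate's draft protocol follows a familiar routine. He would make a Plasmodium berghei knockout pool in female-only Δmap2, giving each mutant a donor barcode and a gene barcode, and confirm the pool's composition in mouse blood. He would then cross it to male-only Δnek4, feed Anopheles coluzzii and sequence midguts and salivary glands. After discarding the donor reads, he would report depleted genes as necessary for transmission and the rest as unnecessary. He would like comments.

A quick gene list from this protocol would present the donor as sound on the strength of blood, where its problem does not show. In this very cross and mosquito, the Δmap2 barcode holds in blood but runs below the expected 50%, with wide variation, in oocysts and gland sporozoites. Discarding donor reads would hide that.

He should make the pool in Δhap2 and run a small replicated pilot, dividing donor reads by total barcode reads in blood, day 12 midguts and day 21 glands. A few oocyst counts will catch poor infections that the fraction misses.

The category of unnecessary genes should go as well. Even with Δhap2, the male's intact copy can cover for a deletion after fertilization.

For any Δmap2 data he already holds, he should calculate the same fraction. It is not settled whether the drop skews individual genes, so hits from abnormal runs stay provisional until single knockouts confirm them. My recommendation is to switch donors now and expand once oocysts are plentiful and the fraction stays around half.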